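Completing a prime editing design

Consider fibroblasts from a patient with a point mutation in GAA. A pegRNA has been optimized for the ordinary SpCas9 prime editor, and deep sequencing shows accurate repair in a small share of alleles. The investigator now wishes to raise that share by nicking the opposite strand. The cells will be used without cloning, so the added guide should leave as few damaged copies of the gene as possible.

The timing of the second nick strongly affects its safety. A conventional PE3 guide recognizes the locus before repair, so two nicks may coincide and produce indels. A PE3b guide recognizes the repaired sequence and therefore tends to act later. Since its target must cover the edit, a search restricted to NGG frequently comes up empty. Admitting NAG, a weak but sometimes sufficient PAM, gives about twice as many candidates.

Write out both alleles and inspect the repaired one on the strand opposite the pegRNA protospacer. Mark each 20-base target followed by NGG or NAG, retaining those whose protospacer is altered or whose PAM is created by the repair. No minimum spacing applies. New PAMs and PAM-proximal changes discriminate best, although converting NAG to NGG is only partly selective, because the original was already usable.

Assay these before resorting to PE3, using replicates with untreated and pegRNA-only controls. The case for NAG rests on little evidence, and single-base edits may discriminate imperfectly. A guide earns its place only by raising correction while keeping indels acceptable.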